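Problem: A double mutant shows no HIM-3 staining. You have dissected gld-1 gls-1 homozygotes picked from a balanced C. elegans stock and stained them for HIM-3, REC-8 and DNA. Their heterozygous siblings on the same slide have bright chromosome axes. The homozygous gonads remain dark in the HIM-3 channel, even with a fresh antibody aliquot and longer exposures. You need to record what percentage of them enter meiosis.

Stain a new batch with an antibody specific for phosphorylated SUN-1 (pSUN-1), together with anti-REC-8 and DAPI, about 24 hours after mid-L4. Germ cells of this genotype enter meiosis without detectable HIM-3, so your present stain can make entry in every gonad look like a total block. Losing RNA regulators can remove a marker's signal while the transition still occurs. The bright siblings show only that the antibody works.

Follow each gonad from its distal tip to where nucleoplasmic REC-8 falls sharply and nuclei turn crescent shaped. Some REC-8 will stay on the chromosomes. Score entry if the nuclei past that point have pSUN-1 at their envelopes. Disregard isolated stained nuclei, which may be dividing, and do not require pachytene or gametes. Score no entry only if nucleoplasmic REC-8 persists throughout, with neither crescents nor meiotic staining. If you doubt antibody penetration, check it with GLH-2.

Record the percentage along with the markers used. The reason HIM-3 is undetectable is unknown, and the evidence covers one allele combination, so test both markers if your alleles differ.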